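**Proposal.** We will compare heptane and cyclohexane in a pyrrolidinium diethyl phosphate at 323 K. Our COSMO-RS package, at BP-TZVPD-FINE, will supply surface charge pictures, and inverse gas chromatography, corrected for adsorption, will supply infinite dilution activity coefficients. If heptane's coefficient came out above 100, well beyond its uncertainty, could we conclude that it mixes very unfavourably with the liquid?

**Review.** A large alkane coefficient alongside a top-level calculation invites caution, since upgrading one stage of a model can shift its bias without curing it. In these liquids FINE can put alkanes tenfold high, probably because the interaction model limits accuracy, though it does best for alcohols, ketones and ethers. The cheapest level, BP-SVP-AM1, tends to be nearest for hydrocarbons, if low, with BP-TZVP lower. Reports are mixed, so check by family whenever you predict such values.

That bias can only enter a coefficient that the model has calculated. Yours will be measured, and the software contributes only illustrations. The conclusion would therefore stand. Keep FINE for the pictures, run the chromatography as planned, and report the coefficient with its experimental uncertainty.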